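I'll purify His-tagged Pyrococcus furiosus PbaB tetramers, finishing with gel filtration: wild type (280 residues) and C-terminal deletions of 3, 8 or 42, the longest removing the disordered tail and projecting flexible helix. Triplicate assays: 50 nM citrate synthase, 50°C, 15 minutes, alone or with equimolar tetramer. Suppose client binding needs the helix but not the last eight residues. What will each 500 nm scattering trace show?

Assuming the usual porcine citrate synthase, I expect it to unfold and aggregate within minutes at 50°C, while a Pyrococcus protein should stay folded. If the traces misled me despite clean gel filtration profiles, I would look first at what happens in the heated cuvette, which the column cannot show.

The 42-residue deletion might dissociate or aggregate on warming, so that its own scattering looked like lost protection. That would require removal of a flexible, projecting segment to destabilise the core by tens of degrees. Since the variant is purified as a tetramer and the organism grows near 100°C, I think this unlikely. Heating each variant without client would confirm it.

I also wonder whether there is enough binding at these concentrations. With only 50 nM tetramer, weak binding could leave even the wild-type trace close to the unprotected one. However, each tetramer presents four helices, allowing multivalent capture, and the client unfolds progressively. Aggregation depends steeply on the concentration of free unfolded protein, and scattering is dominated by large particles, so even partial capture should lower the signal clearly. This affects how complete the suppression is, but is unlikely to change the ranking.

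For citrate synthase alone, I therefore expect a short lag followed by a clear rise in 500 nm scattering, perhaps levelling off towards 15 minutes. With wild-type PbaB, the trace should stay much lower, either nearly flat or rising late and slowly. The 3-residue and 8-residue deletions should look essentially like wild type, because both retain the helix. The 42-residue deletion should give little or no protection, with its trace rising much like that of citrate synthase alone.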